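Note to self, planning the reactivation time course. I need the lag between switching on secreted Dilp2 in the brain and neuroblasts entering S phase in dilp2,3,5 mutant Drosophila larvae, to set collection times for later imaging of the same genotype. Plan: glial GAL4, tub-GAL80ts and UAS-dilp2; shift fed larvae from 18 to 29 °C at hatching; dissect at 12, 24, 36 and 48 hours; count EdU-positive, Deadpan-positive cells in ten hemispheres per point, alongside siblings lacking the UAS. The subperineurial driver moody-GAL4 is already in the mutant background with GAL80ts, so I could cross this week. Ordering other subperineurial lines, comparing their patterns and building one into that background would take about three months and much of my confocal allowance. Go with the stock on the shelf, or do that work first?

Comparing drivers earns its cost when you want to claim that a signal comes from one particular cell type, so the first issue is whether you need that claim. You want collection times for later imaging of the same genotype. If moody-GAL4 has some expression outside the subperineurial glia, that will be present in both experiments, and the timing will still transfer.

GAL80ts takes hours to release GAL4, and Dilp2 must then be made and secreted, so your lag will really run from the temperature shift to S phase. That would matter for measuring the kinetics of insulin signalling, but the shift is also the clock your imaging will use, and another driver would carry the same kind of delay. Could the driver be silent this early? That seems unlikely, since moody is already active in these glia as the barrier forms in the embryo.

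The more relevant difference is that forced glial insulin expression is easiest to read in starved larvae, whose neuroblasts otherwise stay quiescent. Yours are fed and retain Dilp6, so the controls may reactivate too, and there is a risk that the gap will be small. Your siblings lacking the UAS measure exactly that at the same temperature, and a new driver would not remove it. They also give you the baseline from the few mushroom body and lateral neuroblasts that keep dividing at hatching. Development is faster at 29 °C while the mutant background slows it, but 12 to 48 hours should reasonably bracket the rise. If induction proves too weak, this time course will tell you much sooner than three months of stock building would.

I am confident that the comparison would not improve your schedule enough to justify its cost. Cross the moody-GAL4 stock this week and run the time course as planned.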